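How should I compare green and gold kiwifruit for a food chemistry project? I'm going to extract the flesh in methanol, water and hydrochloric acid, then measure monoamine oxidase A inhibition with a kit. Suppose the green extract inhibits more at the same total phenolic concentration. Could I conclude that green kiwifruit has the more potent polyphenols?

You would first need to know whether either extract contains protein. Matching phenolics leaves everything else unmatched. In Annurca apple, thaumatin-like protein comes through acidified-methanol extraction, and its fraction inhibits your enzyme at low micromolar concentrations. The likeliest cause is the protein, though polyphenols bound to it or eluting with it could be the inhibitors. That is known for apple, so treat it as grounds for checking kiwifruit.

Start with a reducing 15% SDS-PAGE gel. Give each extract a lane equivalent to 20–35 mg of flesh, add a lane with a known protein amount, and use Coomassie stain. Inspect the whole lane, since your bands may differ from apple's at roughly 33 kDa. Blank sample lanes make carry-over on that scale unlikely, and you can compare as planned.

Should you see protein, estimate it by Bradford and cross-check with the band, because phenolics distort that assay. Record Folin–Ciocalteu phenolics as gallic acid equivalents too.

Gel filtration is one workable way to separate it. Keeping some extract back, inject 1 mL onto a 120 mL column resolving about 3–70 kDa. Elute at 1 mL/min with 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl, and watch 280 nm. Apple protein appears around 0.6 column volumes, but its polyphenols come around 0.9 and 1.3, so don't stop early. Free the final pool with 1 mL of 1 M NaOH, neutralising straight away to limit degradation. Check the polyphenol pools on another gel and measure how much phenolic material you recovered.

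Now comes the decisive assay. Put the saved extract, its individual fractions and its recombined polyphenol pools in the same run, with matching buffer blanks. Express the protein fraction in protein units and the pools in gallic acid equivalents. No change after accounting for recovery means protein matters little. A loss needs protease digestion and phenolic analysis of the protein fraction before you attribute it to protein.

Rank the two fruits' polyphenols using the band-free preparations.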